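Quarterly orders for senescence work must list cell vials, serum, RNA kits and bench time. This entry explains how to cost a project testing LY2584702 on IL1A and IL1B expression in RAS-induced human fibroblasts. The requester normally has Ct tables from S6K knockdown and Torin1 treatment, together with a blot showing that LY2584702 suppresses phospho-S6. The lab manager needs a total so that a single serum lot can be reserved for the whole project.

In these cells, S6 phosphorylation and cytokine expression can move separately. Knockdown of either S6 kinase brings cytokines down with scarcely any loss of phospho-S6, whereas LY2584702 blocks the phosphorylation and trims IL1A and IL1B only a little. An order based on the knockdown or Torin1 tables could therefore be several times too small.

1. Cost the project for a slight effect, because this choice drives the total. Use LY2584702 data for these genes where available, and otherwise enter 20%, labeled as an assumption. Warn the manager that no change may be detected.

2. Turn the fractional decrease r into δ = −log2(1 − r), because variation is measured in cycles. For 20%, δ is 0.32.

3. Fund a pilot first, sharing each independent induction between vehicle and drug so that common batch variation cancels. Record the standard deviation s of the paired ΔCt differences.

4. Allow 9.5(s/δ)² + 3 pairs, which provides about 80% power at two-sided α = 0.025 for each gene. An s of 0.45 would mean 22 inductions and 44 RNA preparations. Unpaired work requires 19(σ/δ)² + 2 cultures per group, with σ the within-group standard deviation. If funds fall short, budget for a confidence interval narrow enough to exclude a large effect.

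5. Add S6K1/2 double-knockdown and Torin1 cultures, since a small drug response is convincing only beside working positive controls. Price Torin1 at 25 nM and LY2584702 at 2 µM, replenished every two days.

6. Include assays to confirm that LY2584702 reduces phospho-S6 Ser240/244, leaves phospho-4EBP1 alone and maintains arrest. These show that the drug behaved properly, although a weak response still cannot establish that S6K is unnecessary.

7. Multiply the total culture count by the supplies and hours per culture, and reserve serum accordingly. Budget a fresh pilot for any other inhibitor, degrader, cell type or trigger, because this guidance rests on just one drug in one model.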